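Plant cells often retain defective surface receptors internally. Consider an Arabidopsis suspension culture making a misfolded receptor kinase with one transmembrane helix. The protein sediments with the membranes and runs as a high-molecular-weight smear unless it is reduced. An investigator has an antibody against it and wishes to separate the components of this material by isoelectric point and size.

The decisive choice is when the sample first encounters detergent. Membranes should be collected without it and then dissolved directly in complete reducing sample buffer.

Triton X-100 washes, although standard for bacterial inclusion bodies, can convert membrane-embedded, disulfide-linked aggregates into larger ones that require SDS or guanidine hydrochloride with reductant. Association of exposed transmembrane segments is the likely cause. Most of the target may then be lost during clarification, giving a false impression of inherent insolubility.

Disrupt about 1 g of cells in 50 mM sodium phosphate (pH 7.2), 5 mM EDTA and 1 mM PMSF. Remove debris at 800 × g for 5 minutes, as greater force may sediment the target. Pellet the membranes for 45 minutes at 16,000 × g and 4°C. Washing is optional and uses 1 mL of lysis buffer. Adding 1 M NaCl strips peripheral proteins, but it may remove large chaperones and must be rinsed out.

Suspend the drained membranes in 0.5 mL of 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT, adjusting the volume as needed. The reductant is essential, and CHAPS is tolerated in this combination. After an hour of mixing at room temperature, clarify for 45 minutes at 16,000 × g and 20°C. Supplement the supernatant with ampholytes to 0.5% and focus it.

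To measure recovery, boil the residue in 4% SDS with DTT and immunoblot matching proportions of supernatant (S) and residue (P). The fraction extracted is S/(S + P). Blot the 2D gel as well, since solubility does not ensure focusing.

Support for the detergent effect is narrow and comes from yeast, and it need not extend to folded or unanchored proteins. With plant material, compare recovery from washed and unwashed portions before adopting any wash.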